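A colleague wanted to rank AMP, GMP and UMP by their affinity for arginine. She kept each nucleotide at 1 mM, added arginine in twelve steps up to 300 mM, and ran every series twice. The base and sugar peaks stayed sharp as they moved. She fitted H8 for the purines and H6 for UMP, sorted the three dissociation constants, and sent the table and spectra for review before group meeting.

The table may reflect which peaks were chosen. H8 and H6 are not equivalent reporters, and another proton on the same nucleotide could reverse the order.

She should fit δ = δ₀ + Δδmax·L/(Kd + L), with L the arginine concentration, to all resolved, nonexchanging protons individually. Small or nearly straight curves often produce the extreme constants, and a straight line cannot fix Kd at all. She should also exclude pH changes, metal binding and reference drift.

If the large, saturating curves agree, she should refit each nucleotide with one common Kd, letting every proton keep its own δ₀ and Δδmax. Unlike averaging, this favors the informative shifts. The table should rank these constants and show the per-proton range. If those curves conflict beyond their uncertainty, it should list apparent constants by proton.

Next, she should rerank with each proton omitted. Any order that flips is probe-dependent, and she should name the proton responsible. Because pooling has not been validated for amino acids with nucleotides, an important conclusion needs a second technique.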